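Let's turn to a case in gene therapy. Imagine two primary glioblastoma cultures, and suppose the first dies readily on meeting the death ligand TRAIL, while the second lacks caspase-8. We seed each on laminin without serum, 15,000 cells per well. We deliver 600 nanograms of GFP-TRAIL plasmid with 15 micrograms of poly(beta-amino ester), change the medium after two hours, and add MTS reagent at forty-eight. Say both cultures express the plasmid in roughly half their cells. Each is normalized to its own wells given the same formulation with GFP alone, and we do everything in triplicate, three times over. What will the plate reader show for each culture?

We will see a large fall in MTS signal in the first culture, as a rough estimate to half of its GFP control or less, while the second will stay near 100% of its own control.

Both cultures make TRAIL, so the difference lies in how they respond. When TRAIL engages the death receptors DR4 and DR5, they recruit the adaptor FADD and activate caspase-8, which sets off the executioner caspases. Forty-eight hours gives us ample time for expression and apoptosis, leaving fewer living cells to reduce MTS to its colored formazan. Because TRAIL on one cell can kill its neighbors, we may lose more than the half we transfected. In the second culture, the signal stalls at the missing caspase-8, however much ligand is made.

We might wonder whether the polymer could shield the sensitive cells and make them look resistant. To do so, it would have to block the ligand or the death pathway for most of two days. Yet we remove the free particles after two hours, before much TRAIL exists, and the polymer inside cells hydrolyzes over hours. If anything, stress from a cationic polymer tends to push cells toward death, and our GFP wells account for that toxicity.

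Across the three experiments, then, we should find pale TRAIL wells in the first culture, and TRAIL wells about as dark as their controls in the second.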